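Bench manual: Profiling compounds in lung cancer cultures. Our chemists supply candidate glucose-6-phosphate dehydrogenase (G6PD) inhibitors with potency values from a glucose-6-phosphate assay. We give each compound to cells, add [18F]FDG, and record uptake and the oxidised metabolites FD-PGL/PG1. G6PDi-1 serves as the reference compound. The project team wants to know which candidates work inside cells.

A compound that blocks glucose-6-phosphate oxidation can still increase oxidised FDG in cells. Both G6PDi-1 and DHEA can raise FD-PGL/PG1 and uptake, so ranking by peak loss could discard working inhibitors.

1. Retest each candidate against vehicle in lysate, using 30 mM FDG-6-phosphate and, separately, glucose-6-phosphate. Add 0.6 mM NADP+ and read at 340 nm. The effect may depend on the substrate.
2. Pretreat cells for an hour, then label for another in 1 g/L glucose. Include both named inhibitors, because the direction needs establishing for each drug.
3. Silence G6PD and hexose-6-phosphate dehydrogenase in separate cultures, blot for both near 72 hours, and label likewise. This identifies the responsible enzyme, which two agreeing drugs cannot do. Expect G6PD loss to shrink the peak and the other knockdown to do little.
4. Report each peak's share of total area multiplied by uptake per cell. Include FDG-1-phosphate, whose parallel rise suggests wider metabolic changes.
5. Never score a rise as failed inhibition or greater native glucose flux.

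Support is limited and laboratories disagree, so verify these directions before screening.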